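Swapping trypsinogen's leading segment for a new cleavage site is meant to let a different protease switch it on. However, the discarded segment possibly also assists folding or displays the site. Without it, yield and activity fall, and a perfectly serviceable site may be rejected.

Shuffling the connections of a simulated neural network is meant to reveal how much learned wiring matters. It can also leave busy neurons with too little inhibition, probably destabilising them, so the collapse overstates the wiring's contribution. The mechanisms differ, but each manipulation takes away more than intended.

**Exercise**

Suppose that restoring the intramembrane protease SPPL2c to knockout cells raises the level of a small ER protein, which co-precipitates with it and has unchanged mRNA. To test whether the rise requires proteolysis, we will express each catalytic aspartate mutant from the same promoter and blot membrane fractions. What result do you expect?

**Solution**

This test also removes a component that could support two processes, and charges the whole loss to one. The aspartate substitution is our swap or shuffle, and the grip on the ER protein is the possible collateral damage. Both mutants will probably fail to restore it, making cleavage look essential even if it isn't.

The reason is that SPPL2c's aspartates can also serve to bind and protect an uncleaved partner. Include a PAL-motif mutant, which retains both, and verify normal expression and localisation with no cleavage of a known substrate. Measure abundance against vector and wild type, alongside co-immunoprecipitation corrected for target recovery. If every inactive mutant binds but fails to rescue, favour proteolysis. If the PAL mutant rescues while the aspartate mutants lose both binding and rescue, favour protection.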